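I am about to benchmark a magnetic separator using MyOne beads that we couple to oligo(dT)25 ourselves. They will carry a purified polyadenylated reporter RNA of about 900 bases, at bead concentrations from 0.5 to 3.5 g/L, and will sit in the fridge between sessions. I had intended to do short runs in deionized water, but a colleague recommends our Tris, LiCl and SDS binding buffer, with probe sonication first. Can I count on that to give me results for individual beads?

Yes. For those beads, that RNA and your concentration range, sonication restores nearly single-bead size, and stirring in the buffer below keeps the beads single through short runs.

Your original plan would feed the separator clumps. In water, the loaded beads reach several micrometres within minutes despite vigorous mixing, and they get there sooner as concentration rises. Because clumps are captured more easily, you could credit the separator with performance it cannot deliver on single beads. Sonicating in water will not rescue the test, as the clumps come back.

Here is how to run each session.

1. Check your buffer against this recipe: 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, pH 7.5. Keep all of it unchanged, since whether the protection comes from detergent, salt or pH is unsettled.
2. Transfer the loaded beads into it at the test concentration.
3. Probe-sonicate a 0.4 L batch for 1 minute at 52.3 kW/m³. That means about 21 W going into the liquid.
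4. Start stirring, dilute a sample in buffer, and verify a diameter near 1 µm.
5. Run the separator from the stirred batch, and calculate the captured fraction from the bead concentrations entering and leaving.
6. Repeat the sonication before every test. Take particular care after the fridge, because cold-stored beads clump even in this buffer and stirring cannot be trusted to break them up.

The treatment leaves binding capacity intact, although a little oligo(dT) may come off. It could also damage RNA already on the beads. For any session in which you need full-length reporter afterwards, sonicate unloaded beads and then add the RNA.

Take your colleague's advice and run the whole benchmark in buffer.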